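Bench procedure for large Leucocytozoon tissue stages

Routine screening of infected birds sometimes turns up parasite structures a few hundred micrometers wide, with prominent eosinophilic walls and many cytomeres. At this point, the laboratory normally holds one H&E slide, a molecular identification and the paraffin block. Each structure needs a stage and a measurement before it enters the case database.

The main task is to establish whether the wall belongs to a blood vessel. Ordinary meronts packed in a vessel share a megalomeront's size, wall and cytomeres, so steps 3 and 4 matter most.

1. Cut adjacent 2 µm sections for H&E, hybridization and immunohistochemistry, so that all three sample the same structure. Use separate genus-specific probes in coinfections.

2. Search further levels for a central body, the greatly enlarged host nucleus, which one cut can miss. Remember that Haemoproteus megalomeronts lack one, and that Leucocytozoon caulleryi megalomeronts in chickens can mature extracellularly and cluster.

3. Stain for alpha-smooth muscle actin to detect smooth muscle or pericytes in or just around the wall. Retrieve in pH 6 citrate at 97 °C for 20 minutes, then apply clone 1A4 at 1:500 for 30 minutes. Adjust the dilution against normal vessels in that section.

4. Look for a flat to cuboidal lining, erythrocytes inside an intact wall, protruding branches and links to infected capillaries. Anatomy must support the stain, because capsule myofibroblasts can label. The wall must be intact because ruptured megalomeronts admit blood.

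5. Inspect the contents. Indistinct, grape-like meronts with their own cytomeres favor a cluster, often with pale forms peripherally and dark forms centrally.

6. Disregard negative endothelial markers unless normal vessels stain, since these antibodies may fail in avian paraffin tissue.

7. Enter "intravascular meront cluster" when actin and anatomy agree, or "megalomeront" for one enlarged host cell with a central body. Otherwise, enter "large exo-erythrocytic structure, stage undetermined," which keeps guesses out of the counts.

8. Mark cluster diameters as such, so they do not inflate meront sizes, and note occlusion, gliosis and inflammation.

9. Verify several features across sections before signing off. The criteria have only a small evidential basis, and their error rate is unknown.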